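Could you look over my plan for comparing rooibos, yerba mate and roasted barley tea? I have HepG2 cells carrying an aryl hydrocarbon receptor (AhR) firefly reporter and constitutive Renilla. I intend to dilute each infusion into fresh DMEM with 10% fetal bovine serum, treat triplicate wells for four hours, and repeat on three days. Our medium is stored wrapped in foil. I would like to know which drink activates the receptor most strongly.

Change the dosing fluid. Even foil-wrapped DMEM can push an AhR reporter a few hundredfold above phosphate-buffered saline (PBS), burying your responses. Fetal serum unpredictably removes between a third and nearly all of that signal, so days become incomparable.

Rinse the cells, then dose for four hours in warm calcium- and magnesium-free PBS, starting at 10% infusion. Divide each firefly/Renilla ratio by the mean for PBS with 10% water. Repeat in pure adult human serum and report both rankings, because they can reverse. Evidence is limited, so compare vehicle wells in all three fluids yourself.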